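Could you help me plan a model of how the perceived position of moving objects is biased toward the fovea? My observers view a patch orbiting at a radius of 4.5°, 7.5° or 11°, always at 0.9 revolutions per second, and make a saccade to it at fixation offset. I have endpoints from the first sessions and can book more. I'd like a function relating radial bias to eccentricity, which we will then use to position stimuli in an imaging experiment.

The natural first move is to regress radial error on eccentricity, but that would build saccadic undershoot into your perceptual model. Saccades to revolving targets fall short well below the attentional tracking limit. Gain (amplitude/radius) is approximately 0.39 + 0.56 exp(−0.010v), with v = 2πRf. Your speeds span about 25 to 62°/s, so expect shortfalls growing from about a fifth to nearly a third, mimicking an eccentricity effect.

1. Decide what gain you can tolerate. A gain of 0.85 permits about 20°/s, and 0.90 about 9°/s.

2. Divide that speed by 2πR. At 20°/s, your three orbits allow about 0.71, 0.42 and 0.29 revolutions per second. A shared rate cannot exceed 0.29.

3. Pilot around those rates and with stationary patches, removing the patch at saccade onset and retaining short saccades. Evidence for linear-speed scaling is thin, so refit with observer random effects and test radius as an extra predictor.

4. Collect new data under the revised ceilings. Some undershoot will remain, so confirm any inward bias with perceptual reports during fixation before using it to place imaging stimuli.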